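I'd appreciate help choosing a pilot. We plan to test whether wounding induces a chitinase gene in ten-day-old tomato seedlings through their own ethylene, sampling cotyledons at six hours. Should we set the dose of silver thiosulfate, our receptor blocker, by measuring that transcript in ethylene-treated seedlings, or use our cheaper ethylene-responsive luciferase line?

The cheaper option lets one response vouch for another, yet a response that tops out early can survive losing most of its drive. A defective Borrelia strain can reach normal numbers in immunodeficient mice, probably because growth meets a ceiling, and reveal its weakness only at lower inocula.

If your chitinase needs less ethylene than the reporter does, silver could dim the light while sparing the transcript, and you might wrongly exclude ethylene.

I don't know their relative sensitivities, so take the first option: the gene you will interpret must set the dose. Measure its six-hour ethylene response down to baseline. Against a fully inducing exposure covering plausible wound production, seek a nontoxic silver concentration that nearly eliminates induction. Repeat that control beside the wounded seedlings, and call any negative result unresolved if the control fails.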